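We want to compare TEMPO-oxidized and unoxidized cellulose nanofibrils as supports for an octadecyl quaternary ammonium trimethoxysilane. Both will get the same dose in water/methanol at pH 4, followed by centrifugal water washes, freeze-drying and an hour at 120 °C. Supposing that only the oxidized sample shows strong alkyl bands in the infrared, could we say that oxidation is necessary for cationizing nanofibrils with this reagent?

Best answer: Both samples have to get through a wash before reaching the step intended to bond the reagent. A comparison arranged like that favours whichever surface offers the better temporary grip, even when either could be permanently coated under other conditions.

Carboxylates on your oxidized fibrils might hold the ammonium group by ion pairing, while the plain fibrils have little to hold it with. That would exaggerate the benefit of oxidation and could commit you to a needless processing step. Nor would alkyl bands prove a net positive charge, since ion pairing may merely cancel negative sites. This half of the argument is a suspicion, as oxidized fibrils need their own testing.

The unoxidized half is firmer. Such fibrils can come out practically bare when treated at pH 4 and washed before curing, yet become durably cationic near pH 8. The probable reason is that the silane then condenses early enough to stay put. So you couldn't claim that oxidation is necessary.

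Add a pH 8 arm for each material. Stir the silane in water at that pH for two hours, mix with the fibrils to give about 2:1 water/methanol, check the pH again and allow 24 hours at room temperature. After your normal workup, wash everything with ethanol, then compare zeta potentials and the bands near 2850 and 1467 cm⁻¹ with each material's untreated control. Get electron micrographs as well, because pH 8 brings aggregates, presumably condensed silane, that could contribute to those bands.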